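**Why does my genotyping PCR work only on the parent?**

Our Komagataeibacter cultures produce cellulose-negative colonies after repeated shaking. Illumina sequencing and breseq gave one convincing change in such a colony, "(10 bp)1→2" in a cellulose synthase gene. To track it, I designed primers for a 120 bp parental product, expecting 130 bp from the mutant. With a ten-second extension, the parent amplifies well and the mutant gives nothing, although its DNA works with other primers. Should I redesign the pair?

Lengthen the extension first, because your mutant product may be well over a kilobase. Komagataeibacter strains often have active insertion sequences. Many such elements duplicate a short target and sit between the copies, and breseq may print only the duplication. Your ten bases probably mark one of these insertions.

Repeat the PCR beside the parent, allowing enough time for about 5 kb and making sure both primers bind unique DNA. The expected size is the parental product plus the element plus one target. A 1,200 bp element, for instance, would give 120 + 1,200 + 10 = 1,330 bp. Sanger-sequence both ends of any enlarged product to determine the element, orientation and repeats.

Neither a missing band nor the duplication's length proves this, so also inspect clipped reads and their mates. Flanks running into opposite ends of an element support insertion, while reads crossing two adjacent copies and both flanks support your original interpretation.

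If the element is confirmed, record one insertion interrupting the gene, and track it using one flanking primer and one inside the element.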